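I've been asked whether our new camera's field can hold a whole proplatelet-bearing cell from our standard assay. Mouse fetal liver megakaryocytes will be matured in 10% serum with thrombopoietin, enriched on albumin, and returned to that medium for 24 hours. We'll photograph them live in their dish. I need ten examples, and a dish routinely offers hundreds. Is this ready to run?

Breaking the extensions during fixation isn't a concern, since nothing gets fixed.

I do notice a growth medium being reused for a step that favours a halt in cycling, which can leave capable cells idle. Proplatelets arise mostly in G1, and removing serum right after enrichment can increase the share of cells making them, probably by arrest there, even in marrow cultures without hirudin. Labs differ on this, so anyone chasing yield should compare both media first.

But a lower yield matters only if I'm measuring it or running short. I need ten cells out of hundreds, and having more wouldn't change whether they fit the frame. I'll return the cells to complete medium and run it as written.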